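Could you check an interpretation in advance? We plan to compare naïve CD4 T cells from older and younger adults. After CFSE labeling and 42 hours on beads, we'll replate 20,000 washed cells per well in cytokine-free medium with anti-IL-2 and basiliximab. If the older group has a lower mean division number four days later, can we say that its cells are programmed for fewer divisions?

Your design removes an outside influence on division, but that influence also keeps the cells alive. When a control measure kills much of the sample, a late comparison depends heavily on which individuals happen to remain.

Deprived of IL-2, many of your cells will be dead by day four. The means could stray either way, and if the groups tolerate deprivation differently, you could credit age with shortening a program that it hasn't touched.

Make the comparison in wells containing 31.6 U/mL IL-2 as well as 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. Although that is more IL-2 than the antibodies can neutralize, it improves the survival of briefly activated naïve cells with essentially no extra division. Count daily and compare the maximum mean division numbers. Since the doses come from a single laboratory, include antibodies-only wells for both ages. Division should match wherever counts are adequate, and you should reduce the IL-2 if it rises. Keep medium-only wells too, because blocking and supplementing can both conceal an age difference in the cells' own IL-2 production.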